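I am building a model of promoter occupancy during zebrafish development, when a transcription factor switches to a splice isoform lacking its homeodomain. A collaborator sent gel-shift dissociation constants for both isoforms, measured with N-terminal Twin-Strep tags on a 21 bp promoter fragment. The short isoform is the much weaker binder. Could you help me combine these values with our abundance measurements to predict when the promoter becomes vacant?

Numbers like these usually come from cloning both isoforms into one vector and testing one convenient probe, on the assumption that anything shared cancels. Yet a tag lying over a secondary DNA contact may cost the long isoform little while crippling the short one. Your model would then predict an empty promoter that actually stays occupied. A short probe can mislead in the opposite direction by leaving no room for the long isoform's additional contacts.

Ask your collaborator to remeasure both isoforms after tag removal, or with the tag at each end if removal is impractical. Request promoter duplexes of about 20, 40 and 60 bp, with matched buffer and similar GC content. Calculate R = KD(short isoform)/KD(long isoform) for every condition, and see whether tagging or length shifts R beyond replicate error. Nobody can say from the present data whether yours is affected.

Then use the untagged constants. For simple competition at one site, occupancy is S/(1 + S), where S sums free concentration divided by KD over both isoforms. Run the model for each DNA length and report how far the predicted timing moves.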